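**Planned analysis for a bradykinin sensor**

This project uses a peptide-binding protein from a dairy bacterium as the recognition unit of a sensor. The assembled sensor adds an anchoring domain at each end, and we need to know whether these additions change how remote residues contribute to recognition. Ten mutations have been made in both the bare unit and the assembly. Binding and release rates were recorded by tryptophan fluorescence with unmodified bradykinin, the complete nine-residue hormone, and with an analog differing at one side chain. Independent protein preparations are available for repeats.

The analysis will be a direct comparison of the two constructs. An additional, longer ligand would be necessary if our peptide were a labeled excerpt of the real target, because remote couplings seen with such excerpts can be lost on extension with little change in affinity. Here the nine residues make up the entire target, and the signal comes from the protein's own tryptophans. The complex we measured is already the one we want to understand.

First, we will examine the number of kinetic phases for each protein–peptide combination. Dissociation constants will be calculated as koff/kon, with both rates assigned to a single conformation. The report will identify the phases selected.

Second, each mutation will yield one coupling energy per construct, equal to RT ln[(Kp × Kl)/(Kw × Kpl)]. Kw is the constant for the original protein with bradykinin, and Kp is that for the mutant with bradykinin. Kl and Kpl are the corresponding constants with the analog. R is the gas constant and T is the absolute temperature. Under this convention, which we will state, values below zero mean that the combined changes cost more binding energy than their sum.

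Third, we will take the assembly's value minus the bare unit's value at all ten sites. For independent measurements, the variance of that difference is the sum of the two variances.

Fourth, several sets of four measurements will be rerun with separate preparations to establish our actual precision. Even at a standard deviation near 0.1 kcal/mol per coupling, we will leave shifts of less than about 0.2–0.3 kcal/mol uninterpreted.

Finally, larger shifts that reproduce will be reported as effects of the anchoring domains on coupling to the tested bradykinin position. Those sites will go forward to structural interpretation and guide any revision of the sensor.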